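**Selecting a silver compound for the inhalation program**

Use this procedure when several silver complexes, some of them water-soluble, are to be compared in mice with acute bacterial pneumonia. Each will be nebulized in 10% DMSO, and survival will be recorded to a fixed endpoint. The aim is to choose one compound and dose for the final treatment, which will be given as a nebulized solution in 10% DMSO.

Survival in these experiments arises from the severity of infection, the drug, the vehicle, and any way in which drug and vehicle act together. Subtracting a sham leaves that joint effect in the result. This can mislead when DMSO is merely a screening convenience, since soluble silver complexes such as SCC1 and SCC22 lose benefit with rising dose in 10% DMSO, whereas in water their benefit holds or increases.

In this program, the final treatment contains the same 10% DMSO. Any interaction is part of the performance we need to measure, so a common vehicle is correct.

1. Prepare every candidate in 10% DMSO, including those that dissolve in water. A result in water could promise a benefit that the final treatment would not deliver.
2. Confirm that each top dose stays dissolved. Precipitation would make the delivered dose uncertain.
3. Include a low and a high dose of each candidate. Benefit may fall as dose rises in this vehicle, so the largest dose cannot be assumed to be best.
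4. Infect one cohort with one inoculum and assign mice at random. This keeps differences between runs out of the comparison.
5. Give a concurrent infected sham 10% DMSO on the same schedule. It supplies the baseline for every treatment.
6. Apply the same follow-up and humane endpoints to all groups, so that survival means the same thing in each.
7. Calculate benefit as treated survival minus sham survival, with a confidence interval. The interval shows how much weight a result can bear.
8. Rank the combinations of compound and dose together, and state the vehicle in the report. The order describes these formulations and need not carry over to water.

Advance the compound and dose that perform best in 10% DMSO, even when that is the lower dose.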